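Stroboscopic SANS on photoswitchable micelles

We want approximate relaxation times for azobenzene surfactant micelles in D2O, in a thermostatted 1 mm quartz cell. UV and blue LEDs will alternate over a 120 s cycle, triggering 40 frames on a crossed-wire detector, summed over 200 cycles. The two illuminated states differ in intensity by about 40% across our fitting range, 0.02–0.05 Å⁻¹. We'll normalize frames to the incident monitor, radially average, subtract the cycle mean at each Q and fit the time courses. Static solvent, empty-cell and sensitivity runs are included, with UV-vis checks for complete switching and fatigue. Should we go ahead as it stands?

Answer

Your frames are 3 s long, and each accumulates 600 s over a run of nearly seven hours. Cold neutrons cross a few metres in around ten milliseconds, so flight time and wavelength spread will not blur anything. You should resolve relaxations from several seconds to a few tens of seconds, and ten minutes per frame is normally ample for a 40% change in micellar scattering.

A wire detector does lose counts to dead time, and the incident monitor will not correct that. However, even a 5% loss would vary by only about two percentage points between your states. That variation follows the sample's own intensity, so it mostly compresses the amplitude and barely alters the fitted time. Fixed sensitivity patterns likewise scale each curve without changing its shape, while steady solvent and cell scattering disappear with the cycle mean. Just leave the offset free in the fit, as usual.

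LED heating is synchronous with the cycle, so averaging would not remove it. Still, tens of milliwatts per square centimetre absorbed in a thin, thermostatted quartz cell should give a swing of around a degree or less. Unless you are sitting right at a phase boundary, that is a small perturbation beside the response to isomerization.

Light penetration deserves a thought because azobenzene at millimolar concentrations can be optically thick over 1 mm. A 10 mM solution holds about a micromole per square centimetre, needing a few joules of UV to convert, so photon delivery can contribute to the observed time. Your UV-vis checks already address whether switching finishes and whether it survives repeated cycling. What you obtain is the structural response time under that illumination, which is a reasonable meaning for an approximate relaxation time in a light-driven system.

Yes, go ahead as it stands. I am fairly confident that none of the instrumental or thermal effects is large enough to matter at the precision you want.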